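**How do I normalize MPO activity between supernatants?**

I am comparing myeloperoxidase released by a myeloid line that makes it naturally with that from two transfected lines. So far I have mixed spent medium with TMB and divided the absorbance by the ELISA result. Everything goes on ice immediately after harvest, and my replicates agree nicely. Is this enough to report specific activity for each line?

**Best answer:** No, because the important loss happens in the incubator, before the ice. Cultures produce hydrogen peroxide, which kills MPO irreversibly. Your ELISA includes the dead enzyme, and the dead fraction depends on the line, so even a reproducible ranking can be backward.

Grow the cells with catalase throughout conditioning, using complete medium, daily changes and minimal light. Begin around 0.5 µM and adjust until extra catalase no longer raises specific activity in any line. Use that dose everywhere. Also run unsupplemented cultures, plus untransfected hosts with catalase. When harvesting, supplement with 50 nM catalase and 1 mM PMSF, pellet debris and store at −80°C.

Stop putting TMB straight into medium, since serum interferes and catalase removes the peroxide it needs. Coat high-binding plates with 2 µg/mL polyclonal anti-MPO, capture, wash, and develop for 30–45 minutes. Measure antigen in other wells, because the activity reaction can destroy it.

Read both assays against the same purified MPO and express active enzyme as a percentage of total. Check that protected samples come close to 100%.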